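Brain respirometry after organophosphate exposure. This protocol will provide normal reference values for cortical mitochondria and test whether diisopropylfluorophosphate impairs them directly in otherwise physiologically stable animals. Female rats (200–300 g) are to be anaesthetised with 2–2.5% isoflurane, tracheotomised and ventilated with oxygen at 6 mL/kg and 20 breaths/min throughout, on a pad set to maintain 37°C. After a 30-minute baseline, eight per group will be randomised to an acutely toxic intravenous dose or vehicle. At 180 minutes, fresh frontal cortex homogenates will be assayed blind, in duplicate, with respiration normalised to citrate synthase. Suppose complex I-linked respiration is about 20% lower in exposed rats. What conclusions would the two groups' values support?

The values would support neither a normal reference range nor direct mitochondrial toxicity in stable animals. They would show only that exposure lowers complex I-linked respiration in severely underventilated rats.

The tidal volume is reasonable, but rats need roughly 60–80 breaths/min at that volume. A 250 g animal here receives 30 mL/min, about a quarter to a third of its requirement. Over three and a half hours, marked carbon dioxide retention and acidosis are expected, although oxygen may keep saturation reassuringly high. The controls are therefore abnormal too.

Sharing the settings does not cancel the problem. Diisopropylfluorophosphate causes bronchoconstriction, secretions and respiratory muscle weakness, so exposed rats will be less able to compensate with their own breaths. The 20% deficit could reflect worse acidosis, impaired perfusion, direct toxicity or a combination, and blinding and citrate synthase normalisation cannot separate these.

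Start at about 70 breaths/min, adjust to an arterial PCO2 of 35–45 mmHg in both groups, and monitor blood pressure. Test direct action by adding the compound to mitochondria from unexposed rats.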